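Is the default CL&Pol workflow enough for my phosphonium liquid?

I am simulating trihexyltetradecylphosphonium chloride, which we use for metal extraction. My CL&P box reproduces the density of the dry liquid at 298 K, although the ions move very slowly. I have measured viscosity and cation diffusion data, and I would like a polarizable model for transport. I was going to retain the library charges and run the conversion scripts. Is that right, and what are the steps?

The usual workflow carries the existing charges into the polarizable model, and its weakness is that good nonpolarizable results do not validate them for that use. Tetracyanoborate with CHELPG charges can aggregate and diffuse several times too slowly once Drudes are added, possibly because its buried atoms are poorly constrained by the fit. For that anion, one switches to atomic dipole moment corrected Hirshfeld charges.

Your anion, however, is chloride. It has one atom, and every scheme gives the isolated ion a charge of −1. There is no distribution to get wrong. Slow motion is also expected for a viscous liquid in a fixed-charge model, so proceed as planned.

1. Build the CL&P topology with the library charges, leaving the ions at +1 and −1.
2. Add Drude particles to the heavy atoms using the CL&Pol polarizabilities, folding each hydrogen's contribution into its parent atom. Verify that every core and Drude together retain the original charge.
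3. Enable Thole damping, along with the short-range charge–dipole damping that CL&Pol recommends for small, densely charged ions. These prevent runaway polarization.
4. Apply the standard fragment-based Lennard-Jones scaling so that induction is not counted twice. Open the generated file to confirm which pairs changed.
5. Equilibrate at 298 K and 1 bar with a Drude thermostat, holding the relative core–Drude motion near 1 K. Wait for the density to settle.
6. Run until the mean squared displacement is linear in time, which may take a long trajectory for this liquid. Divide its slope by six to obtain each diffusion coefficient.
7. Compare the density and cation diffusion with your measurements, and inspect the radial distribution functions as a routine check.

If the liquid comes out too light and too mobile, examine the Lennard-Jones scaling first. Recalculating the anion's charge would change nothing.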